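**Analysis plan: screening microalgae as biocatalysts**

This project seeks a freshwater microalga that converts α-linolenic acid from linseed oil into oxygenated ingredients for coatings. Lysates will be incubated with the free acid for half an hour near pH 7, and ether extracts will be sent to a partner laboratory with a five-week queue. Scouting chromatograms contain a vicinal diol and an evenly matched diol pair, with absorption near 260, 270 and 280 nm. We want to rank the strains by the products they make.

**Rationale.** We will handle every extract as though it contains an allylic epoxide. Routine shipment in methanol would be harmless if all such epoxides hydrolyzed as fast as leukotriene A4. However, part of the 15,16-epoxytriene from α-linolenic acid apparently persists through incubation and extraction. Weeks in methanol can then yield two 9-methoxy-16-hydroxy diastereomers in equal amounts, and we would credit a strain with compounds it never made.

**Extraction and storage.** We will minimize acid exposure, remove water and evaporate without heating. The main sample will be dissolved in about 1 mL of dry acetonitrile, sealed under argon in amber glass with a PTFE-lined cap, stored at −80°C and shipped on dry ice. A second portion will be stored in methanol, and a third will be chromatographed here that day.

**Separation.** Reduction and methylation will involve only brief methanol contact, and acidic aqueous eluents will be avoided. Silica HPLC will use 0.7% isopropanol in hexane with detection at 210 nm, then 5% at 270 nm. The expected order is the 13-hydroxide, any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diol pair.

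**Identification.** Because adducts and diols share a chromophore, collected esters will undergo GC/MS as trimethylsilyl ethers before and after hydrogenation. Their calculated masses before hydrogenation are 410 and 468, respectively. Afterward, a C9 fragment at m/z 201 will support an adduct, and one at 259 a 9,16-diol.

**Interpretation.** A 1:1 methoxy pair that increases in methanol and is missing from acetonitrile will indicate that epoxide survived extraction. Epoxide estimates will include both adducts and hydrolysis diols. The 9,16-diols alone will not count as proof, because double dioxygenation can also supply them.

**Uncertainty.** The supporting evidence is indirect and limited to one enzyme system, and algal epoxides may hydrolyze completely. Aprotic storage is unproven, so we will judge it against the same-day profiles.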